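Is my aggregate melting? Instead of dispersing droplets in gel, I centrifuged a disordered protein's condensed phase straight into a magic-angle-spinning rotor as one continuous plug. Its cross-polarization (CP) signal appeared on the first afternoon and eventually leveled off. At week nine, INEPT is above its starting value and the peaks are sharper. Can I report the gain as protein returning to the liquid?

That would mistake a stronger signal for more liquid. Even in bulk condensates, INEPT can keep rising after CP plateaus, probably because the remaining mobile protein tumbles faster and loses less magnetization during transfer.

Fit the two signals separately. Measure proton and carbon T2 in fresh and aged material, then divide each INEPT area by exp(−tH/T2H − tC/T2C), where tH and tC are the total transfer delays. Compare those corrected values, allowing roughly 10% between sessions, and exclude proteolysis by gel. Labs report mixed results, so let this check decide for your plug.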